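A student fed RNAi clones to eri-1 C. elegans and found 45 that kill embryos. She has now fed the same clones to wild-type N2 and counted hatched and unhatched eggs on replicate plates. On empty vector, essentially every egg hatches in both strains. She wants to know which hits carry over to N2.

An enhanced strain can silence genes more deeply and in more tissues, so a hit may reverse in wild type when the readout can move both ways. Here, however, the effect is d = p − p₀, where p and p₀ are the unhatched fractions with knockdown and empty vector. Since p₀ is essentially zero and p cannot be negative, d cannot fall meaningfully below zero.

The usual analysis is therefore right. Test each clone for increased lethality over the N2 control, and report it as retained, weakened or undetected. Expect some losses from milder knockdown.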